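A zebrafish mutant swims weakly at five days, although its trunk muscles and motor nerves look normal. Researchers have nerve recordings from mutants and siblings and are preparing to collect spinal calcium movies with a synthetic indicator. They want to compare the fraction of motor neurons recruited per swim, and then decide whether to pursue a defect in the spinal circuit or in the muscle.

A recruitment fraction arises by dividing responding cells by labeled cells, so loading determines what it means. Opening the cord to dye may add interneurons to the count, while stripping muscle may cut the axons through which motor neurons apparently load.

Leave the muscle whole. Skin the midbody bilaterally under 0.02% tricaine and apply Calcium Green-1 AM, 50 µg/mL in Ringer's, for an entire hour away from light. After washing, paralyze, remove the anesthetic, and film at about 20 Hz alongside a nerve recording.

Subtract background and calculate ΔF/F = (F − F0)/F0, averaging about ten resting frames for F0. Count cells exceeding 10% during each swim, provided that threshold clears the resting noise. Normal larvae recruit around two thirds, with wide variation, so compare averages from several fish per genotype.

Labeling should cover most local motor neurons and few sensory or other neurons, but support is sparse and indirect. Before interpreting a difference, confirm similar coverage in both genotypes using Rhod-2 AM against a motor neuron GFP reporter.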